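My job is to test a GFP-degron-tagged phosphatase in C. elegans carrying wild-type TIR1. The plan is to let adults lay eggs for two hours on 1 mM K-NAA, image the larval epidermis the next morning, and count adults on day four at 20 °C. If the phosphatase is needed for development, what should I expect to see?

I am tempted to write "dark cells, arrested larvae". But that treats one compound at one dose as equivalent to removing the protein, with a local signal as my only assurance. A signal can vanish without settling the animal's fate, because I can't see every cell or every last molecule. Two treatments could pass that inspection and still end differently.

So I might get a dark epidermis and a plate full of adults even if the phosphatase matters. I would then record a false negative, with convincing pictures attached.

What is known about these auxins prevents a firm prediction. A protein can give substantial arrest on IAA and none on K-NAA, and the speed of GFP loss doesn't foretell it. Perhaps the imaged cells aren't the ones responsible, but the cause is unknown. I can't simply switch, either, because IAA isn't consistently stronger. Some phenotypes also need 4 mM IAA to appear.

I will therefore pour separate plates of 4 mM IAA and 4 mM K-NAA, with matched ethanol and plain controls, and run the TIR1-only parent alongside. I'll stage at least 100 animals per condition daily, image several tissues and examine adult gonads. I will accept a negative only if both auxins deplete the protein and leave development normal.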